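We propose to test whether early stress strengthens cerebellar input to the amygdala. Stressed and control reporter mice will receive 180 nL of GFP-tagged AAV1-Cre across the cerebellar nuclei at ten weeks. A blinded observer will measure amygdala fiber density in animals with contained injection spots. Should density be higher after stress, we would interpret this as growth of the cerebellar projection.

Review: This interpretation assigns all the fluorescence in a region to one source. Where labeling material can escape and stay detectable, such totals include contributions from wherever it went. Microscopists see this when dye leaves damaged mitochondria and shines on elsewhere in the cell, exaggerating the mitochondrial signal.

Here, escaped vector would add other neurons' axons to the count. Higher density could then reflect a change in a different pathway, or merely unequal leakage.

Specifically, a contained spot does not prevent AAV1-Cre from infecting parabrachial neurons, probably by way of the superior cerebellar peduncle. They innervate the amygdala and reuniens, so dense amygdala fibers are themselves a warning. Please reduce the volume and aim dorsally. Image the entire ipsilateral parabrachial nucleus at the settings used for the core, treating comparably bright nuclear GFP as likely direct infection. Exclude substantial cases, and plot fiber density against residual infection in both groups. Confirm the projection by retrograde tracing before calling it cerebellar.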